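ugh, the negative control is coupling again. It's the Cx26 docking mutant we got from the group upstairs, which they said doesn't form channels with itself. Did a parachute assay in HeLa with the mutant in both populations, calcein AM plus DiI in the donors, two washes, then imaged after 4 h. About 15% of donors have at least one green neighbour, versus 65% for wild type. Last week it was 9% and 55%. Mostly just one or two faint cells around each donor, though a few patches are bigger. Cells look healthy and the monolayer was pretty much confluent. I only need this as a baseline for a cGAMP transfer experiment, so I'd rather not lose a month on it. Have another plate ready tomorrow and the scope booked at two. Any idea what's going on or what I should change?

One or two faint neighbours sounds like background, most likely endogenous HeLa coupling or calcein AM carryover. Residual mutant docking comes third.

Tomorrow, add parental HeLa as both donors and recipients if you have spare cells, plus a mutant well with 100 µM carbenoxolone throughout. Give donors 30 minutes in dye-free medium, wash four times and put the final wash on recipients alone. Parachute at noon and image at two, with wild type alongside and fixed exposures.

If the wash turns cells green or transfer survives carbenoxolone, suspect carryover. If the mutant matches parental cells, your baseline is fine. If it exceeds them and the blocker removes the difference, it's probably leaky, so use empty-vector cells for cGAMP. Include those anyway, since cGAMP also travels through transporters.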